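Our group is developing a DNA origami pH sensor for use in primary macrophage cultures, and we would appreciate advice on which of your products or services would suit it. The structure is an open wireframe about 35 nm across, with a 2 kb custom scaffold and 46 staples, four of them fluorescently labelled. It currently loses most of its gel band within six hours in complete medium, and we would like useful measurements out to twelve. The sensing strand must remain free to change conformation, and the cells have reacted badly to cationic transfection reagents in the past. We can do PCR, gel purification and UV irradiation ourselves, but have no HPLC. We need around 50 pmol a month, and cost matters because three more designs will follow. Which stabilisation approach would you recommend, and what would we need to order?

I would use a partly phosphorothioate scaffold with end-protected staples. This avoids cationic coatings and HPLC, and leaves the sensing strand unchanged. I can't confirm specific products or prices, but you would need:

1. An alpha-thio dNTP set, standard dNTPs, a Taq-based polymerase, two primers and your template. Use 20% thio (160 µM normal plus 40 µM thio for each nucleotide) in asymmetric PCR at a 50:1 primer ratio, then gel purify. Much less protects little, and by about 35% folding suffers although the PCR still works. Aim for 100 to 150 pmol monthly (65 to 100 µg) to cover losses, which can take a few hundred 50 µL reactions.
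2. Desalted staples with two or three phosphorothioate linkages at each end. Try your existing staples first, as the scaffold change may suffice.
3. The four labelled strands, purified by the supplier.
4. Some 100 kDa spin filters and an endotoxin assay, since macrophages respond to traces.

The optimum may vary with design, so check folding at 15 and 20% against unmodified scaffold by gel and AFM. Compare integrity at 0, 6 and 12 hours in macrophage-conditioned medium, then repeat the pH calibration. Twelve hours is plausible, with perhaps half surviving, but needs testing, especially after lysosomal uptake. Include serum-free medium, because loss there suggests low-salt unfolding, which phosphorothioates will not fix.

In that case, or if protection falls short, use UV welding. Order staples with extra thymidines at adjoining ends and crossovers, irradiate near 310 nm, and attach the labelled and sensing strands afterwards to avoid photodamage. Reusing one scaffold across all four designs will keep costs down.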